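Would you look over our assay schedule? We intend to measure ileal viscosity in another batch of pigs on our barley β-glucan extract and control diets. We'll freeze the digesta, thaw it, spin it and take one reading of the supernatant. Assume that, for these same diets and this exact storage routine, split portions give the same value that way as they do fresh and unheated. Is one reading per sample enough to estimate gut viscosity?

Yes, it is. The worry with barley extract arises when thawed pig digesta has no fresh reference. Its supernatant can resemble the control, yet be many times thicker when both are heated to 80°C for 10 minutes, leaving two very different answers to report.

Your split portions settle the choice. A stored measurement that agrees with fresh, unheated digesta can stand in for it, whatever heating might do. Keep the diets and storage as specified, mention that agreement in your methods, and go ahead with one unheated reading per sample.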